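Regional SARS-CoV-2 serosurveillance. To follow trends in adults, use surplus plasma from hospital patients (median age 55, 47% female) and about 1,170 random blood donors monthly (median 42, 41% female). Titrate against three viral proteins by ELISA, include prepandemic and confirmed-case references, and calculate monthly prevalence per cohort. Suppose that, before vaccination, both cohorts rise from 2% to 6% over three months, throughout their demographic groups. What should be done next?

An IgG molecule counted in this survey typically appears one to three weeks after infection and circulates with a half-life of about three weeks, while plasma cells replace it. Once drawn, it sits for minutes to hours in anticoagulated blood, passes through a centrifuge, and may wait days in a refrigerator before freezing. None of this appreciably alters its binding sites, so it reaches the ELISA well still able to recognise its antigen. Levels can wane within the person, especially against nucleocapsid, but over three months this should modestly understate a rise, and it would not create one.

The molecule's owner may be unrepresentative, since patients are older, donors are healthier, and both groups are mostly male. For demographic composition to produce a tripling, however, sampling would have to shift sharply towards groups with much higher prevalence. The rise occurs within demographic groups and in two differently selected cohorts, which effectively excludes that explanation. Weighting may move the absolute estimate somewhat, but should leave the trend intact.

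The antibody might also have been raised against a seasonal coronavirus and bind by cross-reaction. To explain the increase, false positives would need to grow by four percentage points in both cohorts, which is implausible with three antigens and cutoffs anchored to prepandemic samples. Among donors, the change is from about 23 to 70 positives, with rough 95% margins of 0.8 and 1.4 percentage points.

The next step is to report a real, approximately threefold rise in seroprevalence and continue monthly sampling. Estimates should be given per cohort, adjusted for assay sensitivity and specificity and weighted to the region's adult age and sex distribution. They indicate that roughly another 4% of sampled adults were infected, with a lag of a few weeks. Once vaccination begins, nucleocapsid reactivity can help distinguish infection from responses to spike-based vaccines.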